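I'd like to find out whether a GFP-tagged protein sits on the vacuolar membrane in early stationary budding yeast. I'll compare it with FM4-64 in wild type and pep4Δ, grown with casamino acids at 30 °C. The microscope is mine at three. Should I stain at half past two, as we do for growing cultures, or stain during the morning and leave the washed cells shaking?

Your first option transfers a waiting period from cells at their most active to cells that are winding down. A process that has merely slowed can then appear not to happen at all. Immunologists risk this with horse blood: the light signal from stimulated neutrophils can peak near 55 minutes, so a half-hour recording, ample for several other mammals, makes the response look feeble. That delay is unexplained.

For you, the unfinished process would be the dye's journey from the cell surface. A green vacuolar ring could have no red partner yet, and the poor overlap would suggest that your protein lives elsewhere.

Take the morning. Early stationary wild type needs a chase of roughly three hours, six times the log-phase allowance. In pep4Δ, as in atg15Δ, dye often remains at the surface and in puncta even then. The evidence is qualitative and the cause unknown, so first test your mutant at three, four and five hours, checking rims by transmitted light. Use spent medium throughout, since fresh medium can alter membrane protein turnover. Pulse wild type at noon and the mutant as early as its pilot requires, alongside a second wild-type sample. If mutant rims stay incomplete, locate its vacuoles by transmitted light.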